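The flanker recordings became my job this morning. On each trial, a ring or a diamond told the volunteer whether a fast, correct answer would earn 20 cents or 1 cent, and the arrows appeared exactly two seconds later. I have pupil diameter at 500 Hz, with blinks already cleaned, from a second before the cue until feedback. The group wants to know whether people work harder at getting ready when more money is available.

Comparing late diameter with a pre-cue baseline could hide a real reward effect. Effort seems to arrive just in time, and the pupil lags, so sizes have barely separated when the arrows appear. Dilation rate should show the difference sooner.

I'll regress diameter on time in seconds, from 700 ms before the arrows to 300 ms after, for each person's two condition averages, then compare the paired slopes. Steeper suggests more preparation. If the arrows could trigger a light reflex, I'll stop at 200 ms. That window has had little testing, so I'll shift it slightly and see whether the direction holds.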